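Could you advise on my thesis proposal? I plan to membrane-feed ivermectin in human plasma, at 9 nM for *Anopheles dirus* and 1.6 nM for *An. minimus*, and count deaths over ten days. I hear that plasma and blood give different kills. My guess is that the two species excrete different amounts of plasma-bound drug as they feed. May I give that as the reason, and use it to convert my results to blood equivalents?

No, excretion is an unproven explanation and cannot support a conversion. In fact, the drug's concentration drops similarly in both species when they take whole blood.

You can state the effect firmly. At your concentrations, spiked plasma is less lethal than blood to *An. dirus* and more lethal to *An. minimus*, despite comparable feeding and drug-free survival. A correction borrowed from either species would push the other's result further off.

Mention excretion only as a hypothesis, and get your blood values directly by feeding both species spiked whole blood that is fresh and has never been frozen.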